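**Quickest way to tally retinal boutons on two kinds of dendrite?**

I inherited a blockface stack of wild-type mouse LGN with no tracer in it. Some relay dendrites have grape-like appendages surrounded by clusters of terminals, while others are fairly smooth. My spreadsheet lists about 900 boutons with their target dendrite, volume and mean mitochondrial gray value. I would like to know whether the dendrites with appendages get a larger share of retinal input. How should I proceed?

**Best answer**

The natural first move is to filter the spreadsheet for high volume and light mitochondria, but that could exaggerate the very difference you are testing. Your clusters may contain triads, in which a retinal bouton contacts both the relay dendrite and an interneuron dendritic terminal (an F2 bouton) that contacts the same dendrite. F2 boutons can pass both of your filters.

Drop the volume filter, which loses small retinal terminals, and reopen the images for every light or borderline entry. Scroll through the whole bouton. If anything synapses onto it, relabel it F2. Otherwise, find its parent. Exclude it if that is a dendrite with release sites, and keep it if it is an axon whose mitochondria stay pale.

For each dendrite type, divide the keepers by all boutons to get a lower value, then add untraceable candidates to the numerator for an upper value. That range covers classification uncertainty only.

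Not every lab sees the same overlap, so have a colleague grade known interneuron terminals blind. Until you have screened, call your tally "putative retinal boutons, possibly including interneuron terminals."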